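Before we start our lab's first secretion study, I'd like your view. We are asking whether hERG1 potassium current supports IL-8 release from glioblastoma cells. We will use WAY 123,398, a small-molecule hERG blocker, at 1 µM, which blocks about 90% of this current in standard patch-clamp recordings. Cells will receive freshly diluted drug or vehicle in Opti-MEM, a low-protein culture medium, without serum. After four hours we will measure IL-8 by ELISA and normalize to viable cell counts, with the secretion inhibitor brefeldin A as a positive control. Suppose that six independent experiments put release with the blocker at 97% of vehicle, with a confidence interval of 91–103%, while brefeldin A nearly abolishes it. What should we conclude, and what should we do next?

My first inclination is to call this a clean negative. The interval excludes a reduction much beyond 9%, so poor precision isn't the explanation. Normalizing to viable cells deals with differences in survival, and brefeldin A shows that I am measuring active secretion and can detect its loss within four hours. But brefeldin tells me nothing about whether hERG1 was blocked. That rests on carrying the 90% figure from a recording chamber into a culture well.

Could the drug have decayed? Fresh dilution and a short incubation make that unlikely. Serum binding is excluded, and the small amount of protein in Opti-MEM makes heavy protein binding doubtful.

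What about voltage? I know that blockers of this class generally need the channel to open, and patch protocols supply depolarizing pulses that resting cells don't receive. Still, channels carrying a current that supports secretion must open sometimes, so block should accumulate over hours. It might be slower or weaker, but I doubt this alone would abolish it.

That leaves the medium as a whole. Standard recordings use a simple salt solution, often at room temperature and with drug continually replenished. Here the drug sits in a warm, static mixture of nutrients, supplements and cells. I know hERG block can depend on temperature, pH and ionic conditions, and low protein doesn't establish equal potency. There is also little margin. With simple binding, 90% block at 1 µM implies half block near 0.1 µM, so a tenfold shift would leave half the current, possibly enough for normal secretion. I can't say such a shift occurs, but it is a real risk that nothing here tests.

I am confident only that 1 µM WAY 123,398 has little effect on four-hour IL-8 release under these conditions. Next I would record hERG1 current in these cells in warm Opti-MEM after matched drug or vehicle incubation, reading the first test pulse to limit block created by the recording. If block is near 90%, I would accept the negative. Otherwise, I would repeat the secretion experiment at a concentration shown to achieve it in that medium.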